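Dear colleague,

A marine ecologist would naturally assume that waters sampled by ships warm along with their region. Yet decades of plankton-survey locations can show cooling within a warming ocean, possibly because the routes have crept into colder water.

Fly geneticists face something comparable. Certain slow-growing cells cover more of the developing wing in females, for no known reason, so a female-heavy sample can suggest that a treatment saved them. In each case, a change in what gets included can pass for a real effect. Now to your proposal.

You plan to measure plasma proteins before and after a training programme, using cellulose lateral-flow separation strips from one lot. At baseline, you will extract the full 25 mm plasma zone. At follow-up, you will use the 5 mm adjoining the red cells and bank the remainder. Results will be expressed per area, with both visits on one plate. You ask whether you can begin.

Please wait, because your visits include different fractions of the specimen. Unless it is uniform, that alone creates a trend. Your follow-up piece is the altered route, or the batch with too many females.

On glass fiber, that first 5 mm can yield nearly twice as much protein per area as what follows. The cause is unknown, so I can only suspect it on cellulose, but it would make training seem to raise nearly everything.

Run triplicate strips from two donors, and compare consecutive 5 mm sections before any normalization. If they show the same pattern, discard the first 5 mm and extract one piece from 5 to 20 mm at both visits, banking a spare strip. Then normalize any remaining strip-wide offsets to total protein, and keep the raw values alongside.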